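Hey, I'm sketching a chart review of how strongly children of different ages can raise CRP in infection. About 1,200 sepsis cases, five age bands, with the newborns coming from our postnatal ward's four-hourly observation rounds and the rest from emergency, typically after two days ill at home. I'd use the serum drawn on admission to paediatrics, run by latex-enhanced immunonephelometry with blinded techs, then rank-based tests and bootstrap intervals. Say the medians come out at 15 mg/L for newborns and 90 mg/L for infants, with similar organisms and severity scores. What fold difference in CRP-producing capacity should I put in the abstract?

Let's draw CRP against time since the infection began. It barely moves for roughly six hours, then climbs steeply, doubling perhaps every eight hours, and peaks at around 36 to 48 hours. Now we mark where each group is sampled. Newborns checked every four hours are likely to be caught early and bled near the foot of the curve. Infants arriving after two days at home are near the top.

Could that gap explain 15 against 90 mg/L? Sixfold is about 2.6 doublings, or roughly 20 hours of rise. Our groups plausibly differ by a day or more, so timing could account for the entire result even with identical capacity. Some newborns will have been infected before delivery, and immature livers may really make less CRP, but we can't separate those contributions with one sample. Similar organisms and severity scores don't align the clocks, since a newborn can become very ill before CRP rises. The bootstrap would just give us a tight interval around the confounded ratio.

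Can we adjust for symptom duration? Only poorly, because age and route of presentation are almost completely tied together, leaving few early infants or late newborns to compare. We would do better to pull serial CRPs and compare peaks, or values about 24 to 48 hours after the first signs, and to add newborns admitted from home with comparable histories. Even peaks need care, because earlier antibiotics can cut the response short.

So we shouldn't put any fold difference in capacity in the abstract. We can write that median admission CRP was sixfold higher in infants than in newborns, 90 versus 15 mg/L, with newborns sampled substantially earlier in their illness. The true difference in capacity is probably much smaller and could be absent, and we need time-matched data to estimate it.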